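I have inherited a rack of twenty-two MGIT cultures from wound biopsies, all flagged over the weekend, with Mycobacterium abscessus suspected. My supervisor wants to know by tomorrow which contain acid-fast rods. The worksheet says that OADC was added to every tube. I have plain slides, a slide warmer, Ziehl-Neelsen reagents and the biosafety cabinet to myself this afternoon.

I can only trust a negative if the cells stay on the slide, and albumin with heat alone lets many rinse away. UV-C will make the albumin from the OADC hold them. I'll air-dry thin smears, heat them at 65°C for 2 hours, then leave them uncovered and face up under the closed cabinet's germicidal lamp for at least 4 hours before staining. Borrowing a crosslinker would cut that to about 10 minutes at 3.5 mW/cm². I don't know this lamp, so I'll compare counts with shielded duplicates and include a medium blank.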